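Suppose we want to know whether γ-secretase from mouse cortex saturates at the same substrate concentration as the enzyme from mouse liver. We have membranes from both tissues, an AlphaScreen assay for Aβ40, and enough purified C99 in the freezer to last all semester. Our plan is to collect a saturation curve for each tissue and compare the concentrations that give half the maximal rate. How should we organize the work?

Organize it around a purification day. Have both membrane extracts ready, then elute, neutralize and quantify new C99, and start the two titrations side by side at once.

You probably wanted to use the semester's supply, since one batch sounds reproducible. But ask where half-maximal rate lies. It lies on the rising part of the curve, and that is where frozen C99 can give erratic or staircase-like readings, increasingly so beyond a week at −80°C. The top of the curve may still look excellent. You could therefore mistake a storage effect for a tissue difference.

The likely explanation is that Aβ clumps, letting donor and acceptor beads bind separate molecules in one clump. That extra light matters most when product is scarce. This is an inference from a single laboratory's experience, so test your own samples.

Your synthetic calibrator cannot do that job, because it does not reproduce the effect. Dilute real reactions twofold, fourfold and eightfold, and read them against standards containing matching C99. Multiply back by two, four and eight. Compare tissues only when those answers agree within replicate error.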